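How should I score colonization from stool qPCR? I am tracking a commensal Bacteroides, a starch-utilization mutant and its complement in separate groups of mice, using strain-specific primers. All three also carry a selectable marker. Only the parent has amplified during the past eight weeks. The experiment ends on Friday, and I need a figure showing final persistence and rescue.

Most people would score repeated nondetection as clearance, but stool qPCR measures only DNA that is shed. Your complement could still match the parent internally.

On Friday, take final stools and necropsy every mouse, negatives included. Separately weigh, homogenize, dilute and selectively plate contents from the proximal small intestine, ileum, cecum and colon. Plot CFU/g, detection limits and fractions positive by segment, and judge internal rescue there, separately from shedding.

The evidence comes from culturing one enterobacterial background, so check yours by pairing stool and gut results and confirming colonies with your primers.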